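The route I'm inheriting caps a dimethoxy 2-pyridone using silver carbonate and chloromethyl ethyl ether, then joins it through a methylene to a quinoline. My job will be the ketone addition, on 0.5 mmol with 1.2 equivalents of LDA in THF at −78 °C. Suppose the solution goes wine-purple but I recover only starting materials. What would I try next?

One structure upstream is assumed from a selectivity rule, applied outside the reagent class that established it. A partner that reacts differently can attach elsewhere, and the resulting isomer passes unnoticed until a later step needs the right one.

Silver promises O-alkylation with simple halides, yet with this chloromethyl ether it can give N-alkylation exclusively, probably owing to oxocarbenium character. The N-isomer goes purple too, without adding. Trusting the colour, I'd waste weeks on times and temperatures.

First, then, I'd find the protecting group's methylene carbon: about 91 ppm means oxygen, while 71–78 ppm suggests nitrogen, confirmed by HMBC to both carbons flanking it. If it's on nitrogen, I'd redo the protection without silver, using diisopropylethylamine (2 equivalents) and the carcinogenic chloride (3 equivalents) in dry DMF, for 3 hours at room temperature in the hood. That should give about 4:1 O:N, and I'd retry the unchanged lithiation on purified O-ether.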